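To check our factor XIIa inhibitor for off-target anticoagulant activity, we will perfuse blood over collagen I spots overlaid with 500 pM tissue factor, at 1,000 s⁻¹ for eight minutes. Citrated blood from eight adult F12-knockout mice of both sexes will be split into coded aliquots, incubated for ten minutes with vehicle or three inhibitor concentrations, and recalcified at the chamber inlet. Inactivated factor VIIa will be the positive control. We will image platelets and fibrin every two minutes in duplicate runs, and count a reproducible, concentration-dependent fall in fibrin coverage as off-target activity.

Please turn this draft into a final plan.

Knockout blood is a good choice, since with no factor XII present, a real effect of the compound must be off target. Coded aliquots and within-mouse vehicle controls handle bias and animal variation, and the platelet images will help show whether reduced fibrin merely follows reduced adhesion.

The harder result to interpret is no change. A selective compound would give that, but so might one that inhibits factor XIa, a close relative of your target and an obvious candidate for cross-reactivity. On a surface rich in tissue factor, fibrin can form with little help from factor XI, and coverage may saturate despite partial inhibition further down. Inactivated factor VIIa would still work, because it blocks the trigger itself, so its success would not show that the assay can see intrinsic pathway inhibition. I cannot tell how much tissue factor a 500 pM overlay leaves active, but false reassurance seems a substantial risk. Lowering it could help, although without contact activation that might take considerable tuning to give dependable fibrin.

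Blood volume also looks tight. Five conditions in duplicate mean ten runs from roughly 1 mL per mouse. A channel 3 mm wide and 50 µm deep would consume about 600 µL in a single run at this shear, whereas one 300 µm wide needs about 60 µL.

For the final plan, keep the perfusion conditions and controls, use a channel of about 300 by 50 µm, and analyse fibrin time courses against concentration with the mouse as the unit. Add a clotting assay in knockout plasma, from spare blood or additional animals, triggered with dilute factor XIa and no tissue factor. Test the same three concentrations there beside a known factor XIa inhibitor. Count a concentration-dependent effect in either assay as off-target activity, and call the compound clean over this range only if both are negative and both positive controls respond.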